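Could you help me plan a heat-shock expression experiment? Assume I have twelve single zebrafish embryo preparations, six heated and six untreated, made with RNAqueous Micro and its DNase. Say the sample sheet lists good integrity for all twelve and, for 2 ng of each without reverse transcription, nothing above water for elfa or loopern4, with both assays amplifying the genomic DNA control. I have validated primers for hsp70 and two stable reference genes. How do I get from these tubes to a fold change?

Go straight to cDNA synthesis with the RNA you have. Small embryo preparations made with RNAqueous need attention when genomic DNA remains after the bundled DNase, and an ordinary gene assay can overlook traces of it. Your sheet already settles that question for these tubes. Even the sensitive multicopy repeat is at background, and the positive control shows that both assays worked. Another digest or a different kit is unnecessary.

1. Reverse transcribe the same amount of RNA from each embryo, using one master mix.
2. Run hsp70 and both reference genes in technical triplicate with your usual water blanks, distributing heated and untreated samples evenly across plates.
3. Average the technical replicates. For each embryo, subtract the mean reference Cq from the hsp70 Cq to obtain ΔCq.
4. Subtract the untreated group's mean ΔCq from the heated group's mean to obtain ΔΔCq. With efficiencies near 100%, the fold change is 2^(−ΔΔCq).

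Compare the groups on the ΔCq scale, treating each embryo as one replicate, and report the fold change with its confidence interval.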